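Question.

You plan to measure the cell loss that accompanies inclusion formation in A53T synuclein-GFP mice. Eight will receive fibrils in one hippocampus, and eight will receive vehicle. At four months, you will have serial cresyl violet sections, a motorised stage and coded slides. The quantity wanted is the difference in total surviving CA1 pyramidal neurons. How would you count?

Model answer. Any count of damage invites the question of how cells qualify for it. If they need a signal that fades with injury, the worst affected drop out, as when dying cells infected with a fluorescent reporter virus go dark and pass as uninfected. In these mice, requiring inclusions to stain for phosphoserine-129 undercounts death, because the few negative ones often lie in dying cells.

That error needs an inclusion marker to decide which cells are counted. Cresyl violet reveals neurons by their structure, whatever their inclusions contain, so that requirement is absent.

Ordinary stereology is therefore right. Outline CA1, sample it systematically from a random start, and count intact pyramidal neurons with the optical fractionator. Estimate a total for each mouse and compare the groups.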